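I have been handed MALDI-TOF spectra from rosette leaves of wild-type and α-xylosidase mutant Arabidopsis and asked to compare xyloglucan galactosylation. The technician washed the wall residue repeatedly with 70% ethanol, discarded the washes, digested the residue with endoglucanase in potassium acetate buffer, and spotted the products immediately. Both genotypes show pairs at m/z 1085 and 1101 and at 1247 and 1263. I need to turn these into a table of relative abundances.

I should assign each pair as the sodium and potassium adducts of one oligosaccharide and sum their areas as usual. That makes 1085 and 1101 Hex₄Pent₃, and 1247 and 1263 Hex₅Pent₃, whose additional hexose is consistent with galactose.

A 16 Da spacing would make me hesitate if these were free sugars extracted from germinating seeds of this mutant. That pool can be substantially oxidized, and an extra oxygen on a sodium adduct looks like a potassium adduct at routine resolution. Telling them apart would take negative-mode LC-MS/MS.

My samples, however, were freshly released from wall polymer. The free sugars left with the ethanol washes, and the digest went straight onto the plate in a buffer that supplies plenty of potassium. The genotype alone gives me no reason to book another instrument.

I will integrate both adducts for every assigned oligosaccharide, divide each sum by the total assigned xyloglucan signal in that spectrum, and compare the galactosylated share across biological replicates. The table will describe these values as relative signal from enzyme-accessible xyloglucan.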